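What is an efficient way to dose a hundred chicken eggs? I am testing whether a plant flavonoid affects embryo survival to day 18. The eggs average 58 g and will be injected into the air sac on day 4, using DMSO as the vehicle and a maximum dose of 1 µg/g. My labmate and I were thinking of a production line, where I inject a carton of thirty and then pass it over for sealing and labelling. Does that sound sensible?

Change the production line so that no injected egg ever queues. Have your labmate seal each one and set it on its side straight away, and do not start another until that is done. Aim for seconds.

Cartons hold eggs upright, and people report higher mortality after as little as a few minutes like that. The usual explanation is that the embryo floats up under the air sac, exactly where you have put the DMSO, whereas turning the egg sideways carries it away. Your controls would be at risk too, and the differences in waiting could look like flavonoid toxicity.

Here is the full routine.

1. Keep the eggs horizontal at 37.5°C and 60% humidity, and get a rack that cradles them sideways at the bench.
2. Candle them and pencil in the air sacs. Assign live eggs at random, mixing treatments throughout the running order.
3. Prepare hot paraffin, labels and solutions in advance. The concentration in µg/µl is dose (µg/g) × egg mass (g) ÷ volume (µl), so yours is 1 × 58 ÷ 20 = 2.9 at the maximum.
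4. Disinfect one blunt end, drill above the air sac and pipette 20 µl onto the inner membrane, taking care not to go through.
5. Seal that egg and lay it down immediately, then log it.
6. Put the eggs in random incubator spots, still lying down, without any upright soak. Turning every six hours works.

This is practical experience without a controlled comparison behind it, and it may not hold for older embryos, other solvents or yolk injections. Try some vehicle eggs against uninjected ones first and follow them by candling. Losing much more than a tenth should send you back to check standing time and membrane punctures, and after that to try a smaller volume.

Finally, if the flavonoid appears to do nothing, assay plasma or tissue from a few embryos at each dose. Healthy embryos may just have absorbed very little.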